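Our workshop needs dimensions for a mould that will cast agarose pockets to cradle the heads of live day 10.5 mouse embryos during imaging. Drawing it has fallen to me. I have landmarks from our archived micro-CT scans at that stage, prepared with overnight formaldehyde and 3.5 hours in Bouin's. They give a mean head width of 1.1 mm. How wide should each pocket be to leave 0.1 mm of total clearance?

A 1.2 mm pocket would probably pinch, because Bouin's can leave these heads about a quarter narrower than in life. Even adding 20% to the scanned width would fall short.

I should divide by the fraction retained: 1.1 / 0.735 is about 1.5 mm, making the pocket about 1.6 mm. The factor is already linear, so no cube root applies, although using it for width assumes even shrinkage.

Not every lab finds the same loss. Before ordering the mould, I will measure a few heads fresh, fix them our way, and measure them again.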